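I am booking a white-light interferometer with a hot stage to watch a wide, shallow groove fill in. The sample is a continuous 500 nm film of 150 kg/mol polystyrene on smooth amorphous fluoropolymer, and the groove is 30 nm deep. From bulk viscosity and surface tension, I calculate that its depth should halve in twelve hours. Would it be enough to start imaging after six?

Start immediately, and expect halving in about four hours. Your calculation omits wall slip, which is reduced in gentle capillary flow but still carries most of it here. With these materials, the slip length b saturates at 300–350 nm above roughly 100 kg/mol. Think of monomer size times monomers between entanglements as its scale, and reserve tens of nanometres for short chains. A wide, shallow groove speeds up just as a step does, by 1 + 3b/h for film thickness h, giving about three. An identical groove on bare silicon will let you check this.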